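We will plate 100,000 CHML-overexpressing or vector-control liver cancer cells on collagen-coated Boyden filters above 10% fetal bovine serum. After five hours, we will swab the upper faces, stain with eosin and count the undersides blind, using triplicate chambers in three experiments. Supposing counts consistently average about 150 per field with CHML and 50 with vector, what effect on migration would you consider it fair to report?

My first question is what, besides movement, could put three times as many cells under one filter. CHML might speed growth, but liver cancer lines typically take roughly a day or more to double. Even if the CHML cells doubled every 20 hours and the controls did not divide at all, five hours would produce only about a 1.2-fold difference. Tripling would require a doubling time near three hours, so I can dismiss proliferation as the explanation.

Next I wonder whether equal plating really means equal numbers able to cross. A difference in viability or attachment would not cancel between the groups. To explain the whole result, though, only a third as many vector cells could be available, which seems unlikely for healthy, matched cultures on collagen. Somewhat faster attachment could give CHML cells a head start, but that is one of the steps this assay ordinarily includes in migration. Swabbing and staining are shared, and counting cells rather than measuring dye makes size and staining intensity minor concerns.

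I would report that CHML overexpression increased transwell migration towards 10% serum about threefold over five hours, from about 50 to 150 cells per field, which is a 200% increase. I would give the uncertainty across the three independent experiments. I would describe this as migration across collagen-coated filters, since the design does not separate speed from directional sensing or test invasion through a matrix barrier.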